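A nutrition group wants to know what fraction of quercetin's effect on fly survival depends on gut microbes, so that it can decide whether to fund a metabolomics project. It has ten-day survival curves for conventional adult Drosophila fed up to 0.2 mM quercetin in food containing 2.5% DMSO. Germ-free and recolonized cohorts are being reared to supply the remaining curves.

A fly counted alive has escaped background death, the solvent and the compound. Treating these as independent gives, for microbial condition m:

S(m, dose) = B(m) × V(m) × Q(m, dose).

The funding decision rests on whether Q varies with m. Reusing the old recipe assumes that V is equal everywhere, yet 2.5% DMSO alone can kill germ-free adults while sparing conventional ones. That difference would look like microbial detoxification.

Solvent-free food measures B, and vehicle food measures B × V, so Q = S(dose)/S(vehicle). As V falls, this ratio rests on fewer survivors, and independence becomes doubtful. Controls therefore expose the damage without repairing it. The design must keep V near one.

Start at 0.25% DMSO. The top stock is 0.2 mM/0.0025 = 80 mM, fully dissolved and added at 250 µL per 100 mL. Rerun conventional flies at this level too.

Evidence for this level is limited to one strain, so check that vehicle survival tracks solvent-free survival in every condition, including recolonized flies. If it does not, lower the DMSO and repeat. Only then compare Q.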